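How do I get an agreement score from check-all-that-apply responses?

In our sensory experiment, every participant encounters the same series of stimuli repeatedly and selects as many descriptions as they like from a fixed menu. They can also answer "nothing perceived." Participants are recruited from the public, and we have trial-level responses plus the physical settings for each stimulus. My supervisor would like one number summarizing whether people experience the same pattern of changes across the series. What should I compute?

Responses like these arise when people translate a sensation into whichever menu items suit their own habits of speech. Those habits can be steady within a person yet differ widely between people. One participant may move from "soft" to "rough" at precisely the point where another moves from "smooth" to "scratchy." Correlating their word frequencies would show little agreement. Subtracting word averages would not rescue it, since that never moves a change from one column to another.

The essential move is to correlate distances between stimuli, each computed from a single participant's responses.

Start by removing the "nothing perceived" trials. Give each participant a table with stimuli as rows, words as columns and selection proportions as entries. Apply principal component analysis to each table, centering without standardizing, and keep enough components for 95% of the variance. This is mostly tidying and has little effect on the answer.

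For every two stimuli, square the differences between their component scores, add them and take the square root. Divide the resulting matrix by its largest entry. If someone has several matrices, average them after scaling.

With n stimuli, keep the n(n−1)/2 values below the diagonal, because including the shared zeros would exaggerate agreement. Compute Pearson's r between these lists for every pair of participants. The average is your supervisor's number. Show the word-level correlation too, labeled as vocabulary overlap.

Jackknife participants for the interval, as pairs are dependent. Establish chance by permuting each person's stimulus labels across rows and columns together. Estimate individual reliability by correlating distances from random half-sets of trials and applying 2r/(1+r). Inspect the matrices and recompute within clusters, because one sharp boundary can carry the whole score. Regress distances on differences in your settings to see whether intensity alone explains them.

The score reflects shared relative similarities and cannot demonstrate identical experiences. Evidence for the technique is still thin, so compare it with direct pairwise dissimilarity judgments if you can.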